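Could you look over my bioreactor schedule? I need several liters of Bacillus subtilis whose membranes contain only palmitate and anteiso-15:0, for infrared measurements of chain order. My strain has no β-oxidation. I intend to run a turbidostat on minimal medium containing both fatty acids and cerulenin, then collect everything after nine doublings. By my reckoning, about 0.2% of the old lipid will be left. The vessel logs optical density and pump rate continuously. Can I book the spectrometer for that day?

Hold the booking until you have composition data. Your estimate, 2^(-9), tracks old molecules and presumes that the cells make no more from the moment they meet cerulenin. In flasks, adaptation and clearance can need roughly 22–35 doublings, equivalent to five to eight 1:20 passages. A turbidostat gives you no reason to assume the best case. Evidence for that range is slim and confined to heavy-water medium, so you will have to find your own endpoint.

Begin with a small titration of your cerulenin batch around 50 µg/mL. You want no growth without supplements and restored growth with them. If the fatty acids cannot rescue your strain, this approach will not work. Add fresh inhibitor just before inoculation, and renew the reservoir regularly.

Make the feed with 8 mg/L each of high-melting palmitic acid and low-melting anteiso-15:0, plus 10 g/L fatty-acid-free serum albumin. Watch for foaming. Should you use heavy water, acclimate the cells stepwise first.

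Prepare for at least 35 doublings. You can save medium by doing the early ones in flasks, diluting 1:20 at OD600 0.8–1.0.

At every transfer, or every 4.3 doublings in the vessel, take two samples. Wash one and inoculate it into cerulenin medium lacking fatty acids. If it grows, your block has failed. If it does not, minor synthesis is still possible.

The second sample matters most. Prepare methyl esters and use GC/MS to quantify chains you never supplied, particularly the iso series and anteiso-17:0. Collect the culture only after they drop below what your infrared analysis can tolerate. If they stop falling, investigate the inhibitor.

Profile the collected biomass as well, because an equal feed need not give equal incorporation. If you must stop early without GC/MS, give the number of doublings, say that an unknown amount of native lipid may remain, and leave out the 0.2%.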